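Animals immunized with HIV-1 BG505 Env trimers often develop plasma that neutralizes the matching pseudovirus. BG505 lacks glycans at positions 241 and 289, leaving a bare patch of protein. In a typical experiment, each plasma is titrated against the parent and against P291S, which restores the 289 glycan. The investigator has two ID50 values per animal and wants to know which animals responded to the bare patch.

A titer falls whenever a mutation disturbs the antibodies responsible for it. P291S disturbs both hole antibodies and neighboring C3/V4 antibodies, through the added glycan or the lost proline. Two causes thus give one result, and separating them requires mutations that affect them differently.

Test S241N, P291S and T465N separately, alongside single removals of glycans 339, 363 and 392 and changes at 357–360 and 396. Include known hole antibodies and a broadly neutralizing control. Calculate 100 × mutant ID50 / parent ID50 and flag values below 50%.

Each epitope predicts a pattern. Hole antibodies should lose activity on S241N while tolerating most C3/V4 changes, although some fusion-peptide antibodies are also blocked by S241N, so confirm the footprint. Changes at 357–360 or 396 impair both C3/V4 and C3/465 antibodies and therefore establish only "C3-region." Added dependence on glycans 339/392, with S241N tolerated, supports guinea pig-type C3/V4. Added T465N loss, with the other knock-ins tolerated, supports C3/465, though T465N's discriminating power is unproven. Loss on P291S alone leaves the epitope unresolved.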